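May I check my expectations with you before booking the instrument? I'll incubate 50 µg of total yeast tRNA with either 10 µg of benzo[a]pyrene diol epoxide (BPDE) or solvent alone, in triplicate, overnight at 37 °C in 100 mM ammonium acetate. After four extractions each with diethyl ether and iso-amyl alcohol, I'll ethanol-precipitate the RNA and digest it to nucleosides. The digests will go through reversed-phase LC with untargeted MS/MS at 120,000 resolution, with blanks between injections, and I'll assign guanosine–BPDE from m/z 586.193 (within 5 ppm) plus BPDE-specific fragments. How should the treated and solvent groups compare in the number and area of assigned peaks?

If this misled you despite clean solvent samples and blanks, the likeliest hidden step would be BPDE surviving cleanup and reacting with free guanosine during digestion. That would require appreciable epoxide to outlast an overnight aqueous incubation, eight extractions and a precipitation. Since it hydrolyses on a scale of minutes to hours, and the resulting tetrols cannot form this adduct, that is very unlikely.

Your controls also couldn't reveal adduct loss during extraction. However, the adducts are then covalently attached to highly charged tRNA, which stays aqueous. You have about 33 nmol of BPDE against roughly 40 nmol of guanosine, so even 0.1% conversion gives around 30 pmol, leaving ample room for losses. Your m/z of 586.193 is correct for the protonated adduct.

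Expect assigned peaks with substantial areas in all three treated samples and none in the solvent samples. Racemic anti-BPDE can give up to four main N2 stereoisomers, so you will probably see a small cluster of unequal peaks, depending on separation, with fragments near m/z 454.151, 303.102, 285.091 and 257.096. Report the controls as not detected instead of calculating a fold change, and go ahead with the booking.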